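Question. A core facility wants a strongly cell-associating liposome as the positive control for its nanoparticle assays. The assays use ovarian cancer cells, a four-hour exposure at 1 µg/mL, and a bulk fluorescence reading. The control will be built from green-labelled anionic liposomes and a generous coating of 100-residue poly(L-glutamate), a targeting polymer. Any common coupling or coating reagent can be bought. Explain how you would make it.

Model answer. The brief specifies a ligand but leaves its attachment open, and the carrier has some affinity for cells to begin with. In such cases a coating can subtract binding as well as add it. Many long chains pinned by their ends probably create a hydrated zone that cells penetrate poorly, whereas chains resting in loops may expose many groups for simultaneous contact.

Coupling poly(L-glutamate) to a lipid anchor looks like the durable choice, but in one ovarian cancer line a dense graft associates about a tenth as well as bare liposomes of similar charge. The positive control could then make a sound assay appear to have failed. This could not be deduced from anchoring alone, as anchored hyaluronan can promote uptake in liver cancer cells with abundant CD44.

For this polymer, the format known to help is adsorption over a polycation, which gives about ten times bare association in that ovarian line. I would coat the anionic liposomes with poly(L-arginine), remove the excess, adsorb poly(L-glutamate), and purify again. I would then test the product beside bare liposomes under the assay conditions in every line that the facility uses, allowing for autofluorescence and particle brightness. I would issue it as a positive control only for lines in which it reproducibly outperforms the bare particles.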